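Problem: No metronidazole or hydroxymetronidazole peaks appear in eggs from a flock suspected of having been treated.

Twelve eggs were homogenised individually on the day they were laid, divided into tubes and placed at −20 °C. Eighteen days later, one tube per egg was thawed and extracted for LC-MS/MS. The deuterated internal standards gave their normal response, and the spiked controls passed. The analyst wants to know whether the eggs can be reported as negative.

Missing peaks can mislead when eggs have spent weeks in a refrigerator. A month at 4 °C can remove over half the metronidazole and about three quarters of the hydroxymetronidazole, enough to hide a weak positive. Internal standards and fresh spikes would still look normal, because they are added after the loss.

These samples, however, went to −20 °C on the day of laying and were thawed once, eighteen days later. Both compounds keep for a month at that temperature. Storage does not explain the missing peaks, so complete the ordinary review.

1. Confirm that the matrix-matched calibration meets its acceptance criteria and that the lowest standard gives clear peaks for both compounds.

2. Check that the reagent blank and blank egg are free of interfering signals.

3. Record the passing control recoveries and the internal standard response for each sample. These show that extraction and detection worked.

4. Inspect the quantifier and qualifier traces at the expected retention times, in case the software has overlooked a small peak. Assess any signal by the method's normal identification rules.

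5. If nothing is found, report each compound as not detected and state its detection limit. Add that the homogenates were held for eighteen days at −20 °C.

6. Keep the unopened tubes frozen in case a repeat is requested. Holding them beyond a month, or reusing a thawed tube, would call for a separate stability check.

There is no reason to allow for storage loss, lower the calibration range or add a concentration step. The negatives stand for these twelve eggs at the stated limits. Whether the flock was treated at some earlier time is a separate question, which depends on when the eggs were sampled.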